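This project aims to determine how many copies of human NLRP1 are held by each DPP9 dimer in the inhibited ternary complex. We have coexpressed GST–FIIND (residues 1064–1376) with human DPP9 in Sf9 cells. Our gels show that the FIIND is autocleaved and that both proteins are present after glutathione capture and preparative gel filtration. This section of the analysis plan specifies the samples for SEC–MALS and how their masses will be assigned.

We will first remake the sample with a third virus encoding SUMO fused directly to UPA at residue 1213. Endogenous proteases will expose the N-terminus that enters DPP9's active site. The ternary complex requires this free UPA alongside a complete FIIND, and autocleaved FIIND is too tightly assembled to release enough. Our existing copurification can reflect binary binding (Kd 2–4 µM), which dissociates during SEC–MALS.

We will use M1184V FIIND to limit oligomers, capture through GST, remove the tag, and exclude void and oligomer fractions from gel filtration. Matched preparations with and without SUMO–UPA will be reinjected at 0.5–1 mg/ml.

Each part of the expected double peak will be fitted separately. We will interpret 190–200 kDa as bare DPP9 dimer, 250–265 kDa as a dimer carrying one FIIND and one UPA, and about 306 kDa as double loading. Because the peaks overlap, stoichiometry will remain provisional.

Results differ between laboratories, so we will claim ternary assembly only if the heavier species depends on added UPA.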